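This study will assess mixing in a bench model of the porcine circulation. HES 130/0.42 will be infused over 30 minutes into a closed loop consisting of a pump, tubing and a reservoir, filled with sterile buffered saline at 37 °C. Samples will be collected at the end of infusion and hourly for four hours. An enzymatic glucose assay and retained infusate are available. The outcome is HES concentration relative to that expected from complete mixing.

Infusate calibration of an enzymatic assay becomes biased when the sampled starch is more substituted than the standard. In a living animal, cleavage and elimination produce most of that change before a 30-minute infusion ends, and a total-glucose assay is needed from the first sample. This loop, however, contains only saline and starch. It has no amylase and no route of elimination, so the polymer will continue to match the calibrator. We will use the ordinary enzymatic assay without adjustment.

Samples, saline blanks and a dilution series of retained infusate will be hydrolyzed in acid, neutralized and assayed together. After blank subtraction, we will fit signal against standard HES concentration and read each sample from that line, allowing for dilution.

The expected concentration will be the infused HES mass divided by the sum of the priming and infused volumes. We will report measured concentration as a percentage of this value at each time. The end-of-infusion sample will be handled like all the others, and no second assay is required.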